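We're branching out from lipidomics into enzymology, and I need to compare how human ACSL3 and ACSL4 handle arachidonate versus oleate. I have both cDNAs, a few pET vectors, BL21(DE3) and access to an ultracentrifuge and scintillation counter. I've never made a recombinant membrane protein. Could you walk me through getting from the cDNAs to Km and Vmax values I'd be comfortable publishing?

I'd assay both enzymes in E. coli membranes, which avoids purification.

- Clone each with an N-terminal His tag, sequence it and note the splice variant. Keep the stop codon so that the vector adds no C-terminal tag, which can lower ACSL activity while the kinetics still look normal. This may not hold for every ACSL, so check your constructs against untagged versions, matching amounts with ACSL3 and ACSL4 antibodies. Carry an empty-vector control throughout to measure endogenous FadD activity.
- Induce at OD600 0.6 with 0.2 mM IPTG overnight at 18 °C. Sonicate on ice with protease inhibitors, clear at 10,000 × g, then spin at 100,000 × g for an hour. Resuspend in buffer with 10% glycerol and store aliquots at −80 °C.
- Assay 1 to 5 µg protein for five minutes at 37 °C in 200 µL of 100 mM Tris pH 7.4, 8 mM MgCl2, 5 mM ATP, 0.25 mM CoA, 1 mM DTT and 0.03% Triton X-100. Try eight concentrations of radiolabeled fatty acid from 0.5 to 100 µM, keeping arachidonate stocks under nitrogen.
- Stop with 1 mL Dole's reagent, add heptane and water, wash twice with heptane and count the lower phase. Include no-CoA blanks.
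- Confirm linearity with time and protein, keeping conversion below 10%. Subtract vector rates and fit three independent preps by nonlinear regression.

Report apparent constants, and compare each enzyme's arachidonate-to-oleate ratio of Vmax/Km, which cancels expression differences. If expression is poor, try Rosetta or C41(DE3), and if background is high, use a fadD knockout.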